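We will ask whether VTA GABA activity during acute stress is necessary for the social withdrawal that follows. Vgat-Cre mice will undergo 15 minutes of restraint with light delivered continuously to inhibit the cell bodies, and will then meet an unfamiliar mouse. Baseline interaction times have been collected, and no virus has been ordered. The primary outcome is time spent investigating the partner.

**Construct.** A null social result is interpretable only if inhibition spans the restraint. We will therefore use eNpHR3.0, whose effect in these cell bodies can persist for about 30 minutes. Although eArch3.0 is attractive for its large photocurrents, its effect can decline within a minute, leaving most of the stress weakly opposed. Currents measured elsewhere cannot establish persistence in an awake animal.

**Preparation.** Mice will receive about 0.5 µL of Cre-dependent AAV5-eNpHR3.0 in each VTA at least four weeks before testing. We will supply 561 nm light at about 10 mW through 200 µm, 0.22 NA fibers. Fluorophore-only controls will receive equal illumination. Any power reduction will require revalidation.

**Unit selection.** Because the evidence is modest and laboratories disagree, an optrode pilot will come first. Units will receive one-second pulses separated by ten seconds and qualify if their firing decrease exceeds 95% of shuffled on/off differences. Qualification demonstrates responsiveness alone.

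**Persistence.** During full-length illumination, we will compute remaining activity as 100 × light-on rate / light-off rate. Both rates will come from restraint, which itself changes firing. Six ten-second bins followed by fourteen one-minute bins will expose fading that a mean could conceal. Each will be compared with 100% by a one-sample test at the Bonferroni threshold of 0.05/20.

**Decision rule.** The behavioral cohort will proceed only if suppression persists and is about as deep late as early. Drift toward 100% will count as escape. Reduced 2–7 Hz accumbens power during restraint will serve as supporting evidence. Recording will continue through the interval used for social testing, since chloride loading or rebound could affect it.

**Primary comparison.** We will compare the change in investigation time between opsin and control mice, with a confidence interval. Conclusions will concern sustained reduction of somatic firing, without assuming complete silence.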